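# Leftover O-antigen genes in E. coli K-12 suppress protein glycosylation in some systems

When making glycoconjugates in E. coli K-12, people usually delete the ligase gene waaL and treat the remaining O-antigen genes as harmless, since the strain makes no O-antigen. But in W3110 ΔwaaL, with PglL transferring Klebsiella O2 polysaccharide onto cholera toxin B, the leftover wbbH-wbbL block suppresses glycosylation. Deleting it raises conversion, the fraction of carrier that is glycosylated, from about a tenth to about nine tenths. Total sugar yield in shake flasks also rises, though the evidence for that is anecdotal.

One guess is that the leftover enzymes compete for precursors or disturb lipid-linked intermediates, although the deletion might instead alter the expression of neighbouring genes or the balance of transferase and carrier.

The benefit extends to a second carrier, but it isn't established for other glycans, transferases or host lineages, or in fermenters. Deleting waaL alone is enough in some systems. CLM24, a W3110 derivative that lacks waaL and retains the wbb genes, gives roughly 70–90% conversion with PglB, Francisella O-antigen and the carrier CmeA, as measured on affinity-purified protein. Enzyme, glycan, carrier and assay all differ between these cases, so the gap cannot be assigned to any one of them.

Measure conversion in your waaL-only host first, without assuming it will be low. Run an unsaturated anti-tag Western blot of induced whole-cell lysate beside a control lacking the transferase. Glycosylated carrier forms a ladder above the unmodified band. Divide the ladder's signal by the total carrier signal. If that share is low, confirm that the cells are making the foreign polysaccharide.

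For low conversion with PglL and O2, delete the five genes from wbbH through wbbL. This takes one more lambda Red knockout. Conjugate made in the deletion host with a nanoparticle form of the carrier keeps the native O2 structure. With another glycan or transferase, try the same deletion when conversion is low. If conversion stays low afterwards, the first things to examine are glycan supply and transferase expression. Weak PglB expression, for example, gives minimal glycosylation.

Let the first blot decide. If most of the carrier is already glycosylated, keep your host. If conversion is low despite confirmed glycan synthesis, delete wbbH-wbbL, compare conversion and yield per litre beside the parent, and keep the better strain.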